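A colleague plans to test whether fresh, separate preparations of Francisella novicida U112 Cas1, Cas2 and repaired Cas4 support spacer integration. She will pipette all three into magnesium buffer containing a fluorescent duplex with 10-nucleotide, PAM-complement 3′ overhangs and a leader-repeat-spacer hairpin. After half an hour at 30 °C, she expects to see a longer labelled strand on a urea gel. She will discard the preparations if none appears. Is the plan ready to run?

The overhangs are still untrimmed when Cas1 enters the tube. Cas1 blocks Cas4 from cutting them, so she would see no integration and could throw away perfectly active proteins.

She should give about 10 nM duplex 30 minutes at 18 °C with only 5 µM Cas4. She can then add 1 µM Cas1, 10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. This order restores the bands, although claiming correct processing takes junction sequencing. She should judge her preparations on that two-stage reaction.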